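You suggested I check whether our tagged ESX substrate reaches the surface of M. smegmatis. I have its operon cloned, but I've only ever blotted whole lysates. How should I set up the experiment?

I'd start with a mild detergent extraction of intact cells, blotted beside the cell and supernatant fractions. Run your tagged strain, empty vector and, ideally, the same plasmid in a mutant lacking the relevant ESX system. If you can't get that strain and your operon has its own esx pair, try deleting the pair from the plasmid, checking that the substrate is still made but leaves no extract or supernatant band. A secretion motif mutant can stay extractable even when release into the medium stops.

Grow 25 ml to an OD600 of about 0.8. Use Sauton's medium if you want the supernatant, because albumin swamps it, and minimize Tween, which strips surface proteins. Filter the supernatant and precipitate it with 10% TCA. Wash the cells gently in PBS, save some as the whole-cell sample, and resuspend about 10 OD units in 200 µl of PBS with 0.5% Genapol X-080. Mix for 30 minutes at room temperature, spin, then spin the extract again to remove stray cells. Add sample buffer directly to the extract and bead-beat the cells.

Load known cell equivalents, starting with five times more for extract and supernatant, and probe for your tag and a cytosolic marker such as GroEL2 or RpoB. Use fresh cells, since freezing makes them leak.

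An extract band that depends on the ESX system, without the cytosolic marker, supports surface localization. Confirm exposure by treating intact cells with proteinase K, which is also worth trying if the protein resists extraction.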